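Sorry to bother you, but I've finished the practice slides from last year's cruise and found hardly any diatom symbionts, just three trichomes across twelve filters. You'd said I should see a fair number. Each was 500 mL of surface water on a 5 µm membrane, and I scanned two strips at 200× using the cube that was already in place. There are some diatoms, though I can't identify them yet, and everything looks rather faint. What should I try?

It's no bother. Check the cube first, as it may be wrong for these pigments. Try green excitation (about 530 to 560 nm), or blue with a long-pass emitter, under which symbionts look yellow-orange and chloroplasts red. Open the diaphragms and remove any neutral density filters.

Then look at a fresh Synechococcus sample or a known good slide. If that's bright, last year's slides have probably faded, and we should make new ones. If it's faint too, the lamp needs checking.

Two strips also cover only a small part of the filter, so scan one whole membrane, checking each diatom at 400×. Some symbionts are dim even when fresh.

Photograph your three trichomes and a few diatoms, and bring them along so we can identify them together.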